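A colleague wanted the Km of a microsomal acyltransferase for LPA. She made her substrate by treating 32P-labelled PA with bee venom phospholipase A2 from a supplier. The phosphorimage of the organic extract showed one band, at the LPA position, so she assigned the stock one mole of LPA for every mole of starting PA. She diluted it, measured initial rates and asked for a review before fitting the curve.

A Km fitted now could be too high, because the stock may hold less LPA than she assigned. Commercial venom PLA2 sometimes appears to carry a phosphatase that turns LPA into monoglyceride. That product is unlabelled and the freed phosphate leaves during extraction, so her single band proves neither yield nor purity. She should recalculate each concentration from LPA counts divided by the PA's decay-corrected specific activity. She should also look for monoglyceride on a primuline-stained neutral-lipid plate, since microsomes may acylate it too. If it is present, she should purify the LPA and repeat the rates.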